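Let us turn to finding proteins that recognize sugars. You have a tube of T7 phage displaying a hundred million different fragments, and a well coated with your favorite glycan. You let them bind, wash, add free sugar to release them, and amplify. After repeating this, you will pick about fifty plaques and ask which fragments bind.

A round of glycan panning may enrich a binder only about fifteenfold, even with several copies on each capsid. Start at one in 10⁸ and multiply. Three rounds give one in 30,000, and four give one in 2,000. Stop there, as is customary, and your fifty plaques will very likely miss it. Six bring you to about 10%.

So calculate first: rounds equal log(target odds / starting odds) divided by log(enrichment). For rare clones, plan eight. Fifteen has a narrow evidential basis, so calibrate it by panning a known binder at known dilutions.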